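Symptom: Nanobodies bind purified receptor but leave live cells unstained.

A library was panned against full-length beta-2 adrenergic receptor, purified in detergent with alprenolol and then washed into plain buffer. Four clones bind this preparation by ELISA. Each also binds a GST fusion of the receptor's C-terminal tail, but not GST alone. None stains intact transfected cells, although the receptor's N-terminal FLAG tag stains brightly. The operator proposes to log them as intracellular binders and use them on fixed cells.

This pattern arises because detergent exposes both faces of a receptor during selection, whereas an intact cell offers only the outer one. Clones directed at the inner face pass the ELISA and are then kept from their target by the plasma membrane.

A blank live-cell stain can mislead when it is the only evidence of epitope location. Some extracellular nanobodies need a drug in the pocket, often the one used for purification, so unmapped clones should be screened with that drug and several others. These four, however, bind the isolated C-terminal tail. That segment is cytoplasmic and has no ligand pocket. Adding alprenolol cannot expose it on an intact cell, so a ligand panel is unnecessary and the proposed assignment is sound.

Proceed with routine intracellular staining.

1. Harvest receptor-expressing and receptor-negative cells. Label surface FLAG while they are intact, using a fluorophore that tolerates fixation.
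2. Fix in 2% formaldehyde for 15 minutes at room temperature, then wash.
3. Divide each sample, and permeabilize one half with 0.1% saponin in PBS containing albumin. Keep the other half as a comparison.
4. Incubate with nanobody for an hour, starting at 250 nM. Include an irrelevant nanobody and a sample receiving only the detection reagent.
5. Wash, add the detection reagent, and wash again. Keep saponin in the buffers for the permeabilized samples, because its effect is reversible.
6. Compare FLAG-positive single cells with receptor-negative cells processed identically, since permeabilization often raises background.
7. Titrate each working clone to find the concentration giving the clearest separation.

Expect specific signal after permeabilization. If a clone stays dark, try gentler fixation, as crosslinking can mask an epitope. Log all four as binders of the cytoplasmic tail, and note which perform well on fixed cells.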